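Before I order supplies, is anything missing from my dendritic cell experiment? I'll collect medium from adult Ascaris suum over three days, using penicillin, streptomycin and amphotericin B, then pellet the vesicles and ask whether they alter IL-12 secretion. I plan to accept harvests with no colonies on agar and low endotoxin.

None of your three drugs reliably stops mycoplasma. Ascaris cultures require ciprofloxacin for that, although the requirement is only briefly documented. Both your checks overlook mycoplasma, which will pellet with the vesicles.

Order ciprofloxacin and use it with the other three drugs in both washes and medium. Also order a luminescence mycoplasma kit and run it on each day's harvest. Withhold any positive, confirm it by PCR, and try again with fresh worms, retesting as you go. Give your dendritic cells vesicles only from harvests that clear both the kit and the agar.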